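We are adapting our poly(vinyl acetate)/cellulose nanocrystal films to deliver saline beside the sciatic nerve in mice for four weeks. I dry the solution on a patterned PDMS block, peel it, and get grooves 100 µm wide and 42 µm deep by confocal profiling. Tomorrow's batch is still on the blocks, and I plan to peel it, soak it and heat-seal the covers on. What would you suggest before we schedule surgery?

Don't peel yet, or soaking and sealing will probably leave you only 10–20 µm of depth. Heat-press the dry films on their blocks, and the covers on theirs, between PTFE sheets for an hour at 90 °C. Section sealed samples to find the lowest pressure that preserves the opening.

Use this batch for practice, and recast at about 50 µm wide for surgery, because even pressed 100 µm channels can close in tissue. Evidence for that width is thin and comes from rats, so confirm lasting flow in pilot implants first.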